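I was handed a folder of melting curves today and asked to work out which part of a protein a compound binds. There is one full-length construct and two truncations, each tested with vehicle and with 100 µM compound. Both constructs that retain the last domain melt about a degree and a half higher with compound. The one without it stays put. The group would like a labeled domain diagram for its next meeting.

My instinct is to label the last domain, but all I know is that the shift needs it. If that domain has a greasy surface, a detergent might do exactly the same thing. More repeats or a dose series would not settle this, since weak sticking can pass both.

So I need another plate, with all three constructs in identical buffer and DMSO. Each gets vehicle, compound, a known ligand, and 100 µM CHAPS in separate replicate wells. I will subtract the vehicle melting temperatures and compare patterns. I cannot predict the CHAPS result, because detergents move melting points down as well as up and other groups' findings disagree. I have to see which way mine go, and how far.

Whatever happens, I also need saturation. I will book surface plasmon resonance and dilute twofold from 200 µM if solubility allows. For one site, the plateau should not exceed the immobilized protein signal multiplied by the compound's molecular weight over the protein's.

If binding levels off plausibly, I can label the domain. If it keeps climbing and CHAPS mimics the compound, I will report a domain-dependent interaction without evidence of a specific site in that range.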